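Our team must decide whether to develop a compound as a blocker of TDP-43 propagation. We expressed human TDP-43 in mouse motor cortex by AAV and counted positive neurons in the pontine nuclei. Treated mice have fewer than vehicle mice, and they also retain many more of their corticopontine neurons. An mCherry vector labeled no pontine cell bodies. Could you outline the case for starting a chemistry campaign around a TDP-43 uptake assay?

Hold the campaign, because neuroprotection alone could produce both findings. Dying corticopontine terminals may release AAV that transduces pontine neurons. A compound that saves those terminals would lower your count without affecting protein uptake. The mCherry mice offer no reassurance at any dose, since their axons survived, and a reporter can turn up downstream when axons die.

First, express cortical neuron survival as 100 times the injected-side count over the opposite-side count, and plot pontine labeling against it for each mouse.

Next comes the key experiment. Give mCherry vector together with the damaging TDP-43 dose, with and without compound. Compare with mCherry alone, keeping total particles, capsid, promoter and timing equal, and include a subtoxic TDP-43 group. If pontine mCherry emerges with degeneration and falls with treatment, the compound is probably reducing nonspecific spread.

Vector release has only indirect support, so check for transgene RNA in situ and vector genomes in isolated pontine cells. Consider the uptake campaign if TDP-43 arrives without reporter or either nucleic acid. Today you can claim protection of the pathway.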